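What do my replicates prove if they all come out of one bottle?

I've been reading about lactoferrin, a milk protein that inhibits yeasts. Preparations with similar iron-binding capacity can differ greatly in potency, and the pure, intact protein can be much weaker than dairy powder. The powder probably owes its advantage to protein fragments.

Then there is antimycin A, which blocks respiration. One lot can stop heart-derived cells dividing while others barely slow them, and nobody knows why. Each repeat from that vial would make me more confident. In both cases, I'd be crediting the name on the label with something peculiar to the supply.

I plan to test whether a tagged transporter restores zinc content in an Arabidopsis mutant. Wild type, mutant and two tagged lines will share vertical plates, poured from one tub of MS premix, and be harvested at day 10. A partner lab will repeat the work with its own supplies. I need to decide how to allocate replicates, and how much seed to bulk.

All my repeats would draw on a single source, so they would share its quirks and my error bars would show none of them. The tub is my antimycin vial, and any additive would be as easy to overlook as those fragments. If the zinc defect depends on an additive, our partners might find nothing to rescue, however often I had replicated it.

Unlike the antimycin users, I have a known candidate. Commercial MS can include citrate, at 50 µM in one product, though the formula calls for none. It can lower seedling iron and open a zinc gap between genotypes, even on a shared plate. The evidence is narrow, so I have to test my own lines.

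I'll make the baseline from individual salts, with citrate as a separate treatment at 0, 50 and 100 µM, all at pH 5.7. Three pools of about 200 seedlings on each medium means 1,800 seedlings per line, plus spare seed. I'll test the genotype-by-citrate interaction and judge rescue wherever the mutant differs from wild type.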